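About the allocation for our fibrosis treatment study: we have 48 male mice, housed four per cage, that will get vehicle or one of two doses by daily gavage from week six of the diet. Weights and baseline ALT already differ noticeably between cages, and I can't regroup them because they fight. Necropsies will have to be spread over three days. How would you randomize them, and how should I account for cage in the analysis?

I would randomize within cages, so that cage differences drop out of the treatment comparison. Give each of the 12 cages one mouse per treatment, with the fourth assigned to vehicle, low dose or high dose in four cages each, making 16 per group.

- Measure weight and ALT just before week six, generate many allocations by computer, and randomly pick one that meets preset balance limits.
- Necropsy four whole cages per day, with five or six mice per treatment and a spread of baseline ALT. Randomize the order, and keep fasting and time since the last dose consistent.
- Earmark the mice, and code the dosing bottles and slides for blinding.

Analyze individual mice, with treatment as a fixed effect, cage as a random intercept, and baseline weight and log ALT as covariates. Include necropsy day as a fixed effect, and compare each dose with vehicle using Dunnett's adjustment on a prespecified primary endpoint.

The main exception is a drug that acts through the microbiome or is substantially excreted in active form, since coprophagy could expose your controls. In that case, rank cages by ALT, randomize whole cages within sets of three, and represent every treatment on each necropsy day. That leaves four experimental units per group and much less power, so check the excretion data first.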